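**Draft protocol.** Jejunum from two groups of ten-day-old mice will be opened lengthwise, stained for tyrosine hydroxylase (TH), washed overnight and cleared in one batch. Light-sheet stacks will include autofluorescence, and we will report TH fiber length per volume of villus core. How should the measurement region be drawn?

**Comments.** Cutting and washing layered material can detach its outside, so that later measurements fall short. In gut, outer muscle and myenteric plexus can vanish unnoticed. Whole-wall measurements therefore need 3D confirmation of both plexuses, plus trimming of bright incoming bundles.

Both errors require a region that includes the outer wall. Villus cores lie on the luminal side, where antibody reaches them directly in opened gut, and contain neither myenteric plexus nor mesenteric bundles. Ordinary outlining will serve.

1. Choose the same intestinal position in each coded sample.
2. Outline villus cores on autofluorescence, avoiding visible tears.
3. Trace the TH fibers inside, and divide their length by the outlined volume.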